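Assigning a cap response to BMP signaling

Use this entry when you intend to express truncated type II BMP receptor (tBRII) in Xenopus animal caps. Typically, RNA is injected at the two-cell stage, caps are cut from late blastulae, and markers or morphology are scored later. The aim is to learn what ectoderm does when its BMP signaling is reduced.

Caps expressing tBRII lose Activin/Nodal signaling as well as BMP signaling. A dose of 500 pg per cell removes around half of phospho-Smad1/5/8 and the bulk of phospho-Smad2, so a phenotype alone cannot identify the responsible pathway.

1. Blot both phospho-Smads at stage 15, including tracer-only caps. This step matters most, because findings differ across labs and you need to know what your dose does.
2. If phospho-Smad2 is barely visible, give all groups 50 pg of Smad2 RNA so that a decrease can be seen.
3. If phospho-Smad2 declines, try reducing tBRII until it recovers, checking that phospho-Smad1/5/8 stays down. There is no assurance that any dose does both.
4. If none does, try 20 µM dorsomorphin and check both signals again. Measure it carefully, since 30 µM lowers Smad2 activity and 40 µM kills cells.
5. Let the blots set your wording. Credit BMP inhibition when phospho-Smad1/5/8 falls and phospho-Smad2 holds, and write "dual inhibition" whenever both fall.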